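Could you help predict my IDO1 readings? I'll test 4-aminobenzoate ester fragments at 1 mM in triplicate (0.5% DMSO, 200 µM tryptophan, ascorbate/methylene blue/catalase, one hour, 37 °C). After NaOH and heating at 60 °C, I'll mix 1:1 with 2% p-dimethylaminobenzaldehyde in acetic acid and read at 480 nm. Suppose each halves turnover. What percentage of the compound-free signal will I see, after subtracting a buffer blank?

Your fragments are primary aromatic amines, the same group through which kynurenine reacts with p-dimethylaminobenzaldehyde. They will form their own yellow Schiff bases, with absorption extending to 480 nm. The NaOH step won't prevent this, because ester hydrolysis leaves 4-aminobenzoate, which also reacts.

The amounts make this serious. You have 1 mM fragment against at most 200 µM kynurenine, and usually much less at partial conversion. Halving turnover removes at most 100 µM kynurenine, so a fragment giving just a tenth of kynurenine's colour per mole would cancel the whole decrease. A buffer blank subtracts none of this.

You should therefore see well above 50%, and quite probably above 100%, making real inhibitors look inactive or even activating. The exact figure depends on conversion and each fragment's colour yield.

Run each fragment without enzyme through the full workup, subtract that reading, and check that a kynurenine spike is recovered. Since the background may dwarf your signal, measuring kynurenine by HPLC at about 360 nm is the more reliable route.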